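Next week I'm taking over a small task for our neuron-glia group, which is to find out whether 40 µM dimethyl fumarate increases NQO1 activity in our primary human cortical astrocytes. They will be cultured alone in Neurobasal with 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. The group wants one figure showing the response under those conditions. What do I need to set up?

Astrocytes in a neuronal medium make me look at the base. LUHMES medium made from Advanced DMEM/F12 pushes up resting NQO1, and activators do next to nothing to NQO1 in LUHMES co-cultures kept in it. My base is Neurobasal, though, and there are no neurons. This recipe may nudge the baseline upward, but it allows induction by 40 µM dimethyl fumarate. A straightforward comparison with vehicle answers the question.

I'll give the cells 24 hours in the Neurobasal medium, then add dimethyl fumarate or vehicle, keeping DMSO at 0.1% in both. I'll harvest at 30 hours, measure protein and assay equal amounts with and without dicoumarol. The difference between those rates, divided by protein, is my NQO1 activity.

Each independent culture needs its own treated and vehicle wells. I'll average technical replicates, calculate one treated-to-vehicle ratio per culture, and obtain a confidence interval from the log ratios. The figure will show the paired activities and the overall fold induction. I can book the plate reader and seed the cells as planned.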